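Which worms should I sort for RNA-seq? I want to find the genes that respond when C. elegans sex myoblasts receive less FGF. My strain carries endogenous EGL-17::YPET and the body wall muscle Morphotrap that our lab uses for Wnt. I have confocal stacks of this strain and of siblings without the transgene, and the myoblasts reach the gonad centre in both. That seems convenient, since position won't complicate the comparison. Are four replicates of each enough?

Before choosing a replicate number, look in those stacks for YPET on muscles near the source cells. Morphotrap can fail to capture EGL-17 despite a compatible tag, so you could end up sequencing two populations with the same FGF supply.

If the muscles are bare, capture the ligand with its own receptor. Insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour and cross it to your tagged strain. Use isoform 5A, because 5B serves LET-756. Confirm that ligand appears on muscle only when this transgene is present, and check that the muscle looks healthy.

Next, measure ligand within myoblast outlines in z-projections and compare stage-matched animals with a Mann–Whitney test. Include only correctly positioned cells, since distance from the source also affects uptake.

Sequence once you have shown a reduction. Expect the receptor sink to misplace about half the myoblasts, so a bulk sort will mix cells from normal and abnormal positions. Describe the condition as partial depletion, and validate candidate genes by imaging cells that arrived correctly.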